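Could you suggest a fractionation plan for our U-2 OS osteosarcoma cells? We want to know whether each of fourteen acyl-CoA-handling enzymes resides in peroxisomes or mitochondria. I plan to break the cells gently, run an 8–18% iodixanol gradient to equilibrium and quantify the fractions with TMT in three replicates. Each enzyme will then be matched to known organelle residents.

Pilot finely stepped differential centrifugation first. In gently lysed osteosarcoma cells, it separates your pair better than that gradient, which resolves more overall but runs these two close together.

Lyse with a ball-bearing homogeniser in isotonic, detergent-free sucrose, and remove unbroken cells at 200 × g. Collect nine pellets at increasing force, finishing at 120,000 × g, and keep the supernatant. Mitochondria are enriched earlier than peroxisomes, and no pellet needs to be pure.

Results differ between labs: in mouse liver, pelleting followed by denser iodixanol separates the pair well. So blot every pilot fraction for mitochondrial, peroxisomal, endoplasmic reticulum (ER), lysosomal and endosomal markers. ER runs near peroxisomes, and endosomal proteins pellet with them in another human line.

Give each replicate one TMT multiplex, scale each protein's profile to sum to one, and inspect later principal components before declaring any overlap.

Assign your enzymes if the two marker sets separate reproducibly from each other and from the other three. Otherwise, pilot pelleting followed by 20–27.5% iodixanol steps, or report a merged class.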